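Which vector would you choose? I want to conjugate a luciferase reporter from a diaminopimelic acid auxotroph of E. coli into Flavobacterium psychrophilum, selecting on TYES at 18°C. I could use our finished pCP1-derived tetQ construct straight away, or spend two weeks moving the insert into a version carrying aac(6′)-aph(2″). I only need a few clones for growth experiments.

Best answer: Each option asks an antibiotic to find rare cells in a huge population. In any such search, even a tiny proportion of ordinary cells getting through can outnumber the ones you want. The time saved at the start is then spent sorting through impostors.

Your impostors would be recipients without the reporter, so starving out the donor won't remove them. You could take a full plate for success and still have no usable clone after the two weeks you meant to save.

I'd do the cloning. With this organism, tetracycline TYES can grow hundreds of false positives by days 6–7, even from a donor carrying no plasmid. Nobody has pinned down why. The gentamicin version gives real transconjugants in about 3–4 days, with no colonies from that donor. The evidence is limited to one strain and medium, and concerns cleaner selection rather than better transfer.

Use 10 µg/mL gentamicin, and set up a plasmid-free mating with the same cell numbers and plate batch. Pick while it shows no growth, restreak next to the parent, and extract plasmid from the clones you keep.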